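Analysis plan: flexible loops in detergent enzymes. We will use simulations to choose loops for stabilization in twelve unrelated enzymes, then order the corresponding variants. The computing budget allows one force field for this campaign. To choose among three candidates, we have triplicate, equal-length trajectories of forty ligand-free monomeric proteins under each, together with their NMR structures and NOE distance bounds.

Because NOEs are ensemble averages, separate scoring can inflate violations. We will pool replicates as R = [mean(r^−p)]^(−1/p) over all frames, using p = 3, or 6 for windows far exceeding the tumbling time, then average max(0, R − bound) across all restraints. The largest violations will be checked for misassignment, since one residue could sway our choice.

Replicate error bars omit variation between proteins. We will therefore compare NOE scores, hydrogen bonds and surface areas using mixed-effects models, with force field fixed, protein random and replicates nested for unpooled metrics. Trade-offs will be reported before loops are selected.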